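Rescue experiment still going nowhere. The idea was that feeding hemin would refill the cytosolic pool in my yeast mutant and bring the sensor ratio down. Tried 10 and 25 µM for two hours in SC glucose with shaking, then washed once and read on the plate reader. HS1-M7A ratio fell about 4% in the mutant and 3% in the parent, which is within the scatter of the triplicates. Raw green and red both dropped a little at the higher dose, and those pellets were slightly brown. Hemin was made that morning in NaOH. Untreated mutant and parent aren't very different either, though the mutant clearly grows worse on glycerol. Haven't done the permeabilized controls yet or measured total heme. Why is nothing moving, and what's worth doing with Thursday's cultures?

Most likely the hemin isn't getting in. Heme-sufficient S. cerevisiae takes it up poorly, and the brown pellets and drop in both colors suggest surface-bound hemin absorbing light. There may also be nothing to rescue, since your untreated strains read alike and poor glycerol growth can have other causes. Check your background, though. With functional HAP1, as in W303, free heme is normally low and M7A is often nearly empty, which would hide a deficit but not a substantial rise. Less likely, the sensor is already near saturation.

I'd spend Thursday on calibration, using both strains and no-sensor blanks:

1. Start cultures Wednesday with and without 500 µM succinylacetone, timed for log phase. The drug should clearly raise green/red unless the sensor is already nearly empty.
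2. Saturate an aliquot with 100 µg/mL digitonin, 50 µM hemin and 1 mM ascorbate for 30 minutes at 30 °C. Wash well before reading. The ratio should fall.
3. Give another aliquot 200 µg/mL ALA for about four hours. This bypasses hemin uptake, though it won't fix a block later in synthesis.
4. Freeze equal, hemin-free pellets for total heme by the oxalic acid fluorescence assay.

If both strains sit together well inside widely separated limits, the mutant has no detectable cytosolic deficit, so drop the rescue and check for mitochondrial DNA loss by crossing to a rho-zero tester. If both sit at the depleted limit, compare them again with the higher-affinity HS1. If the limits barely separate, troubleshoot the sensor and reader settings. If a deficit does emerge, try overnight hemin or express the C. elegans importer HRG-4, and read by flow cytometry to minimize absorption artifacts.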